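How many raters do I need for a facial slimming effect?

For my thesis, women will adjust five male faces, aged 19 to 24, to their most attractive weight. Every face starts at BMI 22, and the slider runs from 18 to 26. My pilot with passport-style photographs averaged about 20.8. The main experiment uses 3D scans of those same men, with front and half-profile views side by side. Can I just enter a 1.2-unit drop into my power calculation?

The weight people choose for a face depends on how the face is presented. Expect settings with your two-view scans to be roughly one and a half BMI units heavier than with frontal photographs, even with identical men and slider limits. As a planning rule, add 1.4: your prediction becomes 20.8 + 1.4 = 22.2. There may be no drop to detect, however many women you recruit.

If a colleague has comparable two-view 3D data, plan from those. Different raters, or different men behind the transform, usually shift the answer only slightly.

I would have each woman adjust both photographs and scans in randomized blocks, and power the thesis for the mean paired difference. Test each format against 22 separately, since a combined mean could show slimming that belongs only to the photographs. If the scans average near 22, check that trials cluster there, as careless responding gives that mean too.

Your paired data will also check the 1.4, which is provisional and based on a small set of young white men's faces.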